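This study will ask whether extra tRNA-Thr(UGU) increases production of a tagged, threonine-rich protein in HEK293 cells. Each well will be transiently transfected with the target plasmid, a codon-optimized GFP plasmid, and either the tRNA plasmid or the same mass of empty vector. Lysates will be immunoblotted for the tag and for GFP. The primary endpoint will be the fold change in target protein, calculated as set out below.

In transiently transfected HEK293 cells, codon-optimized GFP protein increases with added tRNA-Thr(UGU), although the reporter nearly lacks the matching codon, ACA. A target-to-GFP ratio would therefore understate any target increase by GFP's own fold change. The analysis will instead proceed as follows.

1. Each membrane will be stained for total protein, and both bands will be divided by their lane's total protein signal.
2. Within each experiment, the corrected target value with tRNA will be divided by the corrected target value with empty vector.
3. GFP will be compared with its own empty-vector value in the same way and presented as a second outcome.
4. Results will be averaged over independent transfections, because a loading reference does not correct for plasmid delivery.

Total protein is a workable reference, though it is not guaranteed to be unaffected by the tRNA, so figures will state the denominator. The primary conclusion will rest on the change in target per total protein, and GFP will not enter that calculation.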